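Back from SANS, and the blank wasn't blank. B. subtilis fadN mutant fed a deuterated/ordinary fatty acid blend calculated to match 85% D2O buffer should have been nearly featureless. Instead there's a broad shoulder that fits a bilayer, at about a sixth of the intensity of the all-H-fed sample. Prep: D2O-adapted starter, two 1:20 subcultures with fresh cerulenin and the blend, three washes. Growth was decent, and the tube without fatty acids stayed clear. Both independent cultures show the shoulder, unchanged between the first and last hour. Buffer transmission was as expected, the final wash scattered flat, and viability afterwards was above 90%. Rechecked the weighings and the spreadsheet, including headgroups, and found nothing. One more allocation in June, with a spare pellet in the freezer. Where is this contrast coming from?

My best bet is that the cells incorporated a more hydrogen-rich mixture than you fed them. A sixth of the intensity means about 40% of the all-H contrast, suggesting tails around 40% deuterated where you needed roughly 70%, assuming full replacement in the all-H cells.

Run GC-MS on methyl esters from half the spare pellet, alongside the blend and an extract of any carrier. Deuterated esters elute slightly earlier, so widen the windows.

1. Selective incorporation is likeliest if the labels were on different fatty acids, because cells adjust their branched to straight chain ratio. You'd see the fed species in altered proportions. Supply each species as its own matched H/D pair, so that preference no longer matters.

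2. Unlabelled fatty acids may have come from BSA or another supplement. Look for excess ordinary palmitate, stearate or oleate, and switch to a tested fatty-acid-free carrier.

3. Native chains may well remain after two subcultures. Clearance can lag far behind dilution, possibly through residual synthesis, even when the unfed control stays clear. Look for iso-branched chains and anteiso-C17:0 with broad, partly deuterated mass clusters. If made in about 90% D2O, they probably contribute little contrast themselves, but would weaken your all-H signal, making the shoulder look larger by comparison.

For June, plan on five to eight 1:20 passages for both samples, keeping the unfed control. Run GC-MS at each until native chains are negligible, and retitrate the cerulenin if they plateau. Check the harvested cells too.

If the pellet's composition is on target, suspect the calculated match point and begin with 70, 85 and 100% D2O buffers. Your existing data may still be usable by fitting both samples together with the measured compositions.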